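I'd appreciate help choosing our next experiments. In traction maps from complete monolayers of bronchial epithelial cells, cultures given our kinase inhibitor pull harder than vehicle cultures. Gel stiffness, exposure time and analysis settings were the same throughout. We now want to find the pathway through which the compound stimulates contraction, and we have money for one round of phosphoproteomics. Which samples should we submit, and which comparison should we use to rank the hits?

Before spending that money, establish whether anything is being stimulated. Untreated epithelia can shed close to two thirds of their traction on reaching confluence. Treated cells that simply miss this decline could exceed controls in your monolayers yet fall below them at 80% coverage. The evidence for this is slim and the mechanism unproven, so check your own cells.

1. Run vehicle and inhibitor at both 80% and complete closure, varying seeding while holding culture time and exposure equal. Start with two or three gels per condition in three independent experiments.
2. Average root mean square traction under cells by gel, then experiment. Calculate E = ln(inhibitor/vehicle) at each coverage, and E_closed − E_80 with its confidence interval.
3. Plot absolute traction against coverage and cell density.

If vehicle falls while inhibitor stays convincingly flat and above noise, submit all four conditions. Prioritize phosphosites that change with closure in controls but fail to under treatment, ranking by the treatment by coverage interaction. If the inhibitor raises traction similarly in both states, rank by the drug effect shared across them.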